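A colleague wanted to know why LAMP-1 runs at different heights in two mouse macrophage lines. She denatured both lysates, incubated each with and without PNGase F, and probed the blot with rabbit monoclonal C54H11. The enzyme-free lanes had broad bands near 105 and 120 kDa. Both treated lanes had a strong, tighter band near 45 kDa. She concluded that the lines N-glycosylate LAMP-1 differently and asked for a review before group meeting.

Her conclusion is sound. The first thing to review in such a blot is whether the antibody can recognize the digested protein. That becomes a problem when mouse LAMP-2 is probed with rat GL2A7, where PNGase F is expected to leave a blank lane and another antibody is needed to show the shift. Findings on that clone are mixed, so its users should check it against a mock and an independent antibody.

She used C54H11 against LAMP-1. This clone detects its mouse target after digestion, as her own strong bands confirm, so the ordinary interpretation applies.

The size fits, since roughly 380 mature residues at 0.11 kDa each give about 42 kDa before any O-glycans are counted. The enzyme-free samples went through the same handling and kept their high bands, which attributes the drop to PNGase F. Finally, two bands that start apart and converge when N-glycans are removed indicate a difference in N-glycosylation.

She can present the blot as it stands, with the clone named in the legend.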